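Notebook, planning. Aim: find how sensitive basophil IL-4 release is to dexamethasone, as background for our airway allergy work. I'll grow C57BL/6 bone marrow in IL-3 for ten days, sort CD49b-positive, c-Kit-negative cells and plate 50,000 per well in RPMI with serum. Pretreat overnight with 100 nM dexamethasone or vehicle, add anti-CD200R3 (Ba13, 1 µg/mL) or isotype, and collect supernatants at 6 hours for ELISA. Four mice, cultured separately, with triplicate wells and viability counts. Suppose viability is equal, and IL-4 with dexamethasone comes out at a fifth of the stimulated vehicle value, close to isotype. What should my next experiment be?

A fall to a fifth is large, but before building on it I should ask whether it could mean something other than suppressed release. Steroids can push basophils into apoptosis, especially after a night without IL-3. Viability is equal, though, and I plated equal numbers, so death can hardly account for an 80% loss. The vehicle cells went through the same night and still responded well above isotype.

Could the IL-4 be coming from another cell? IL-3 cultures also produce mast cells, which carry CD200R3 too. But I sorted against c-Kit and for CD49b, and a few stray mast cells would be unlikely to outproduce basophils. Four separately grown marrows also protect me from one odd culture.

The more specific worry is that overnight dexamethasone lowers CD200R3 or its signalling partners, so the cells respond less to Ba13. That is possible, but it would be one route by which the drug reduces release, and I haven't set out to identify the route. Six hours of IL-4 output depends heavily on new transcription, and CD200R3 signals through an ITAM adaptor much as the IgE receptor does, so steroid inhibition is what I would expect anyway. Receptor staining wouldn't change my next step.

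What I still lack is the sensitivity itself. With 100 nM already close to the isotype floor, the midpoint could be at 1 nM or 30 nM, and this result would look much the same. The informative concentrations are mostly lower ones, and I'm fairly confident they will give an ordinary graded curve.

Next I'll run a dexamethasone titration in half-log steps from 0.1 nM to 1 µM, with solvent matched throughout and the same vehicle and isotype wells. I'll keep the four separate cultures, overnight pretreatment, Ba13 dose, viability counts and six-hour collection, then fit an IC50 and maximal inhibition for each mouse.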